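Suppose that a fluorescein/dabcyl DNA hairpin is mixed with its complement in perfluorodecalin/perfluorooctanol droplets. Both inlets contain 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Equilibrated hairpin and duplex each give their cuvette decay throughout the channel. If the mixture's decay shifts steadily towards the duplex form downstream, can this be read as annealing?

Travel along a channel increases both reaction time and time spent beside an interface, and a surface effect can imitate a reaction. For this hairpin, droplet decays are distorted when salt is low, probably by the oil boundary, even though cuvette decays are insensitive to salt.

Here, however, both streams carry 150 mM NaCl, the recommended starting level, so mixing leaves the salt high enough to remove the distortion. The unchanging reference decays bear this out.

The shift can therefore be read as annealing. Divide distance by measured droplet speed to obtain time. Provided that the hairpin conformers interconvert much faster than they react, fit F = (1−α)F_start + αF_product, convolved with the instrument response, with both normalised references fixed. The fitted α gives the annealed fraction.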